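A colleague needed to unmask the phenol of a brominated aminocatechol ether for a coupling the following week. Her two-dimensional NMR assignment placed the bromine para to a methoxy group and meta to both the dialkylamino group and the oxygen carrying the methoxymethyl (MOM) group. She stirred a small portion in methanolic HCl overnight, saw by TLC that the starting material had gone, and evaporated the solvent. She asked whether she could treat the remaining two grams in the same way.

Methanolic HCl is the usual first choice for a MOM ether, and it is appropriate here.

Acid puts an aryl bromide at risk when strong donors make the carbon bearing bromine easy to protonate, notably when that carbon is para to the new hydroxyl and ortho to an amino group. HCl can then give debrominated and chlorinated material, probably through reversible bromination. Those substrates call for HBr generated from acetyl bromide in methanol.

Her bromine is meta to both the emerging hydroxyl and the nitrogen, so neither strongly activates that carbon. Bromine meta to hydroxyl and para to methoxy is an arrangement that tolerates methanolic HCl, and she has no reason to change reagents.

She should run the remainder as before, confirm conversion and evaporate to the hydrochloride. Her ordinary NMR and LC-MS characterization will serve, with the salt composition established before she quotes a yield. If she later makes a different regioisomer, she should assess its bromine position afresh, but this batch can go ahead.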